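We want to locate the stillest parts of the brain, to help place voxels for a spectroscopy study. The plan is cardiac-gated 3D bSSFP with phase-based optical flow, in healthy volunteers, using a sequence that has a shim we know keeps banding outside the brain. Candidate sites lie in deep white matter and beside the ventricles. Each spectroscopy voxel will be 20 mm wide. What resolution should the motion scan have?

Best answer. Banding is the standard objection to bSSFP, but your shim already deals with it.

A large final region makes a coarse input seem harmless. Yet averaging before a calculation is different from averaging after it, particularly when the calculation turns brightness changes into motion. Blur weakens the spatial gradients that the estimator divides by, and signal variation in blended voxels may be misread as a shift.

For you, the blend is brain and cerebrospinal fluid. A coarse map could overstate movement, plausibly most at the ventricular sites, and lead you to reject a perfectly good location.

Displacements from this method can be inflated when voxels exceed about 1.8 mm, even if the matrix and the smoothing in millimetres stay the same. The partial volume explanation is probable but unproven, and there is no established way to scale the values back. Acquire at 1.2 to 1.8 mm, using the same spacing in every volunteer. Estimate the field at that resolution, starting with σ = 6 mm, and mask anything moving more than 1.5 voxels, such as the basilar artery. Only then average the displacement amplitudes within each 20 mm box and rank the sites.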